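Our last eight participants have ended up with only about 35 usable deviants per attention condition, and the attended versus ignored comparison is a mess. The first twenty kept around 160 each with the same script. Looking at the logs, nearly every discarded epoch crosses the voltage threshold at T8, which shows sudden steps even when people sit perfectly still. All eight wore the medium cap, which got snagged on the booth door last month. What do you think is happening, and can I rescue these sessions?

The snag most likely damaged the T8 lead or its joint with the electrode, and the intermittent connection is producing those steps. The sessions are very probably recoverable, since one bad channel is making you discard otherwise good epochs.

Go back to the continuous raw data and mark T8 as bad before rereferencing, ICA or artifact rejection, because an average reference would spread its steps to every channel. Clean the remaining channels as usual, interpolate T8 with spherical splines, then rereference and apply your original threshold. Counts should return to near 160. If they don't, check which channels still trigger rejection, as neighbouring leads may have been pulled too.

Losing T8 will barely affect a frontocentral mismatch response. Interpolation is less accurate at the edge of the cap, though, so if T8 is in your planned measurement cluster, drop it for all 28 participants. Report the repair and check that the attention effect looks similar with and without these eight.

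To confirm the fault, put the cap on someone and gently flex the T8 lead from electrode to connector while watching the live trace. An intermittent break can pass an impedance check. If flexing does nothing, look for a loose holder or corroded electrode. Replace the faulty part before using that cap again, and check rejections by channel after each session.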